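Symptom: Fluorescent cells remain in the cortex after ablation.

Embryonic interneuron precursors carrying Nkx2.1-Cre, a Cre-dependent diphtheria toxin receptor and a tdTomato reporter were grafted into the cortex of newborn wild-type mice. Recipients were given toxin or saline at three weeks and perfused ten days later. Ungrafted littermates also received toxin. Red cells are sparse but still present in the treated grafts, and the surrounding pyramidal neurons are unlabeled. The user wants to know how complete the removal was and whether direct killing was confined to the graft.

Assessment: Unlabeled neighbors deserve suspicion when the animal itself carries both the driver and the receptor allele. In such crosses, fluorescence present at dosing can fade before analysis, hiding populations that the toxin could reach. Here the recipients are wild type. Host cells have no receptor transgene at any age, and ordinary mouse cells are highly resistant to the toxin. Direct killing at standard doses can be assigned to donor cells, and a routine endpoint count will answer the question.

Action:

1. Take regularly spaced sections through the entire grafted region. Include its margins, because interneuron precursors migrate away from the injection site.
2. Image all groups with identical settings and conceal the group identities.
3. Count red cell bodies with intact nuclei. Exclude fragments and material engulfed by microglia, which can make a successful ablation look incomplete.
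4. Estimate the total for each mouse from the fraction of tissue sampled.
5. Calculate percent removal as 100 × (1 − mean toxin-treated graft count / mean saline-treated graft count). Give an interval based on variation between mice, since engraftment differs among recipients.
6. Check the health records and cortical sections of the ungrafted, toxin-treated littermates for nonspecific effects, as with any toxin lot.
7. If many intact donor cells remain, verify the donor genotype, stain for the receptor, and review toxin storage and injection records. A red cell is not guaranteed to die.

Resolution: Report the percentage of labeled graft cells removed and describe the ablation as restricted to the graft. Host circuits may still respond to losing those cells, which would be a downstream effect. There is no reason to map the host at earlier ages or to collect a day-by-day death series for this question.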